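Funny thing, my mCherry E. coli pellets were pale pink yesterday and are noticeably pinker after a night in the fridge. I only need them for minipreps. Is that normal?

Yes, that's normal. mCherry needs time and oxygen to form its chromophore, and a dense culture is short of oxygen, so some of the protein is still colorless when you harvest. It carries on maturing in the fridge, and the pellet gets pinker without the cells having to grow.

The color won't affect your minipreps, and a night at 4 °C is fine, so prep them as usual. Any pink that carries into the lysate is removed during purification. If you need to hold pellets for more than a day or two, drain them well and freeze them at -20 °C.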